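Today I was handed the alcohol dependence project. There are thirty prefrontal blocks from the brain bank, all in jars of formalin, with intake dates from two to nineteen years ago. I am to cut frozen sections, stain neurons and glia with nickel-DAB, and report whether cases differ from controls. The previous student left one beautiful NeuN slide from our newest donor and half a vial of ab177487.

That slide tells me nothing about the older jars. Rabbit monoclonal ab177487 can look excellent after a year of fixation yet miss nearly every neuron after five or more. I could end up blaming alcohol for a reagent failure.

I need an antibody that performs in tissue as old as mine. I will order Abcam's mouse ab104224, which can still label cortex stored for two decades. Both are monoclonals, so that label is no help in choosing.

My pilot will use the two-year and nineteen-year blocks, with hot citrate retrieval and primary at 1:5,000 for 18 hours at room temperature. If only the older one is blank, I will look for neurons with cresyl violet and try another antibody. Once both stain, I will fix one development time for everybody.

Intensity still worries me. NeuN, Iba1 and Nissl tend to weaken in storage, while GFAP may climb, so I cannot normalize one to another. I will pair cases with controls by years in formalin. Since experience elsewhere is mixed, I will also plot each stain against duration in my own controls.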